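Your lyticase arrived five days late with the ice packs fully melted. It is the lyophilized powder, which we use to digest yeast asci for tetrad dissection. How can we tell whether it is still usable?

It is very likely still usable, because lyophilized lyticase generally tolerates several days at ambient temperature. I'm sorry it arrived that way. If the vial is sealed and the powder dry, store it as labeled and run a trial digest:

- Make up your usual stock and use a culture that you know has sporulated well.
- Digest at your normal concentration and temperature, alongside a no-enzyme control and some old enzyme if you have any.
- Sample at 5, 10, 20 and 30 minutes, gently diluting into cold water or sorbitol on ice.
- Look for loosened ascus walls with the four spores still together, then check that a few tetrads separate easily with the needle.

If digestion takes about the usual time, carry on as normal. If it takes up to twice as long, extend the incubation or use more enzyme. Before using it on a precious cross, dissect about ten tetrads from a reliable strain and check for normal viability after two or three days. Freezing the stock in single-use aliquots will help keep your timing consistent.

If the powder is damp or sticky, or the asci remain intact at 30 minutes, send us the order and lot numbers with a note of the delay and request a replacement.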